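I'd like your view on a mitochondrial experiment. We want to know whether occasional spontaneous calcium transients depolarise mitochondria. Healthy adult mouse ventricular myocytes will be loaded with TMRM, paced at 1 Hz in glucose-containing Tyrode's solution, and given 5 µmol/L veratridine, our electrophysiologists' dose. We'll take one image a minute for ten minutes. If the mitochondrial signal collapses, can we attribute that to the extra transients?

You are assuming that a stimulus will be just as mild once the apparatus that restrained it is gone. In a system left to run freely, an input repeated every second can compound until it produces a different state altogether.

Without a pipette controlling voltage and sodium, veratridine probably raises sodium a little on each contraction, with calcium following through the exchanger. At 5 µmol/L, expect hypercontracture. Mitochondria lose their potential in dying, calcium-flooded cells anyway, so you would be crediting occasional transients with the effects of lethal injury.

Paced mouse cells can show the extra transients you want within minutes at roughly 20 nmol/L, which is 250 times less than you intend. Higher doses bring irreversible overload. As that starting value isn't well mapped, first run a calcium pilot with Fluo-4, imaging continuously at 20 Hz or faster and logging the stimuli. Begin at 20 nmol/L and count unpaced peaks. Edge upward if the rhythm stays regular, and back off if the cells progressively shorten. Do the TMRM experiment at a concentration that keeps events going in living cells for the full ten minutes.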